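A method calibrated on strong signals may report weak ones as absent. The antibody MEM154, for example, identifies one variant of an immune receptor by staining donor cells brightly. Engineered cells with that same variant can stain faintly and be misclassified, probably because they display much less receptor. A successful donor control gives no warning.

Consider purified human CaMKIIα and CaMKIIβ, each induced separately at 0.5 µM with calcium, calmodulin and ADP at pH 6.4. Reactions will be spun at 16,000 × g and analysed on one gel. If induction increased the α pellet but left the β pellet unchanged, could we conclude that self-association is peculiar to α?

The α tube corresponds to the donor cells, and proves only that the method catches the easy case. Induced β does cluster, but largely escapes this spin, probably because its assemblies are smaller or looser. The proposed conclusion would mistake a difference of degree for one of kind.

The receptor's identity is best settled by switching to sequencing, whereas sedimentation need only be made more forceful. Pre-clear both stocks for 45 min at 100,000 × g and 4 °C. Spin induced and non-induced reactions for 30 min under those conditions, keeping a parallel set at 16,000 × g, and compare pelleted fractions. Expect β to exceed its control at the higher force, while still responding less than α.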